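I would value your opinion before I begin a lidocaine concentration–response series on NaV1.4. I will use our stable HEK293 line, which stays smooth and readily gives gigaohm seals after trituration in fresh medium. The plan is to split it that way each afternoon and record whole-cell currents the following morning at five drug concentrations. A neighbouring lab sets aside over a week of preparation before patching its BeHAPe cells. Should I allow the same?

No, you can start with your current routine. BeHAPe cells need that lead time because fresh medium makes them bleb and ruins them for recording. They are washed, resuspended and replated in conditioned medium, collected from a culture a week past confluence, which keeps them smooth. Your line already comes through fresh medium and trituration with smooth membranes and good seals, so there is nothing for the extra preparation to fix. Split the cells as usual, check seal quality as you normally would, and begin the lidocaine series.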